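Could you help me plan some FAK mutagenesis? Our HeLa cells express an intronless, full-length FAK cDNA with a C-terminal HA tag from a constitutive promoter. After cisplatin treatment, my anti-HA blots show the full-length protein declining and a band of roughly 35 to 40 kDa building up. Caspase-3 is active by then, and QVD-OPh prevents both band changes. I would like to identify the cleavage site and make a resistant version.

You can go ahead with site mapping. A small C-terminal FAK band is ambiguous when the antibody sees products of the endogenous gene, because DNA damage can induce the similarly sized protein FRNK from a promoter within an intron. You are detecting HA on an intronless cDNA. Your construct lacks that promoter, and endogenous FRNK carries no tag. Together with your inhibitor result, this makes caspase-dependent cleavage the appropriate reading.

1. Estimate where the cut lies. Subtract the tag's mass from the fragment's apparent mass and count back from the C-terminus at about 110 Da per residue. Allow a generous window, since gel mobility is approximate.

2. List the aspartates in that window. Give priority to those in caspase-like motifs and exposed, flexible regions.

3. Change each candidate to alanine in the same tagged construct, and verify the plasmids by sequencing.

4. Express the mutants and wild type at similar levels. Treat them with vehicle or cisplatin, using a time at which your fragment is already clear. Keep wild type with cisplatin and QVD-OPh as a reference for full protection.

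5. Collect floating and attached cells together, since apoptotic cells detach. Blot for HA, cleaved caspase-3 and a loading control.

6. Look for a mutant that loses the fragment despite normal caspase activation. If a slightly shifted band remains, a neighboring site may be in use, so combine the substitutions.

7. Confirm the assignment by incubating immunoprecipitated wild-type and mutant proteins with recombinant caspase-3. If that enzyme cuts the site directly, only wild type should yield this fragment.

Before calling the mutant resistant, inspect the whole lane for products of other cuts. Also check that it still localizes to focal adhesions in untreated cells, so that it will be useful in later functional work.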